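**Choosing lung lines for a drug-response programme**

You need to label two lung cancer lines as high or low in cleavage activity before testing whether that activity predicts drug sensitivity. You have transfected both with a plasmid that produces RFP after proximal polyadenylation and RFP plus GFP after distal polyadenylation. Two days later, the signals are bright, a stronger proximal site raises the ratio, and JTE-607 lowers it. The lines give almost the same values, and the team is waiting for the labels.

**Possible cause.** Transient delivery can make lines with different processing activity look alike. Your controls show that the reporter works within each line, but they do not validate a comparison between lines.

**Remedy.** Integrate the reporter with piggyBac before assigning labels. Do not count on using less plasmid or matching brightness to do the same job.

1. Use a weak proximal site and a strong distal site, keeping the spacing short so that GFP stays measurable.
2. Place the reporter under a doxycycline-inducible promoter between piggyBac repeats. Provide rtTA and a selection marker, and make a matching control with no proximal site.
3. Co-transfect with transposase to establish three independent polyclonal pools per construct in each line. Pools average out insertion-site effects.
4. Passage under selection for about two weeks. Keep an unselected culture that received no transposase, and proceed when inducing it produces no fluorescence.
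5. Check that the ratio stabilises in a 24–72 hour pilot. Induce the lines side by side and run flow cytometry at about 48 hours.
6. Find each pool's median log2(RFP/GFP) in RFP-positive cells and subtract the control value for its line. Use pools as replicates. The higher-scoring line has more proximal usage.

**Confirm the fix.** The direction should match endogenous proximal-to-distal ratios from 3′-end sequencing or a multigene RT-qPCR panel. Include intronic sites, which may separate the lines more clearly than 3′UTR sites. You can also titrate JTE-607 from 0.1 to 10 µM, expecting the ratio to fall more steeply in the more active line.

**If the lines still match.** The evidence for this remedy comes from few lines, and yours may truly be similar. If the integrated reporter and endogenous genes both say so, choose another pair for the drug programme.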